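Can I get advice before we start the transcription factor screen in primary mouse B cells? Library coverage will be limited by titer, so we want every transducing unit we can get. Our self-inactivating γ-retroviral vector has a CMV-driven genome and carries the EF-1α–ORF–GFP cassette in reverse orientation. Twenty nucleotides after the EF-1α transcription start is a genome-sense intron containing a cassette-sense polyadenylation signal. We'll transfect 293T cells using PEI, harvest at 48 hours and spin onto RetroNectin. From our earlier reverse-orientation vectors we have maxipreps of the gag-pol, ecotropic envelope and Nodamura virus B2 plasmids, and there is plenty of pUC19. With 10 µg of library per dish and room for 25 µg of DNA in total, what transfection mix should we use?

The cassette points backwards, which ordinarily costs titer. In the producer cell, CMV makes the genome while EF-1α makes a long complementary transcript, and the two can form double-stranded RNA that is degraded or provokes antiviral responses. B2 binds and shields such duplexes, which would explain its place in your earlier mixes. Its usefulness depends on that long opposing transcript actually being made.

In this plasmid, EF-1α transcription runs for twenty nucleotides and then enters a sequence carrying a polyadenylation signal in its own direction. It cannot splice that sequence out, because the splice sites face the other way. It should therefore be cleaved early, before the ORF and GFP. The genomic transcript ignores the reversed signal and removes the intron, so the delivered provirus has a working cassette.

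That leaves only about twenty nucleotides of complementarity between the short transcript and the spliced genome, too little to be a good substrate for Dicer or an activator of PKR. Some readthrough is possible, but I would expect it to be a small fraction. B2 thus has little left to rescue, and I see no reason to add an abundant RNA-binding protein on the strength of the older vectors.

Could the transcription factors themselves disturb the producers and skew the library? The same early termination should largely prevent their expression. Unspliced genomes could be packaged and deliver a silent cassette, but B2 would not fix that. The ecotropic envelope suits mouse B cells and should not fuse 293T cells, which lack its receptor. What remains is supplying enough packaging protein, with gag-pol taking the larger share.

I would use 10 µg of library, 8 µg of gag-pol, 3 µg of ecotropic envelope and 4 µg of pUC19 per dish, with no B2, at your usual PEI to DNA ratio. Titer the harvest on a small aliquot of activated B cells before committing the screen, since the producers should show little GFP even when transfection is excellent. I am fairly confident that omitting B2 will cost little or nothing, while the exact packaging ratio is a reasonable estimate.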